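If you shut off one pathway, have you isolated the other? People studying mitochondria block the use of earlier fuels with rotenone, then measure respiration on succinate. But when those fuels were α-ketoglutarate and malate, the rate comes out low, probably because their product, oxaloacetate, has built up and inhibits succinate oxidation. A preparation answers to what it has made as well as to what you gave it. Now try a problem from microbiology.

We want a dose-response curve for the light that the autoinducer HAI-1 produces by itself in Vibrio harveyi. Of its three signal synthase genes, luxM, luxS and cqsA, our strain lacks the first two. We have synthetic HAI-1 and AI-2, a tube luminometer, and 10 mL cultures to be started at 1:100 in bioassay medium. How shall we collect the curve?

Our deletions, like rotenone, make the system seem simpler than it is. The flask is our closed chamber, and the product to watch is CAI-1, made by CqsA and abundant around stationary phase. Oxaloacetate inhibits, but CAI-1 encourages light, so an overnight curve would probably overstate our signal's solo strength. And whereas glutamate can clear oxaloacetate, our tools are timing and genetics.

So collect the curve in mid-exponential phase, using zero and 0.1 to 25 micromolar, and divide blank-corrected light by optical density. Don't be alarmed if it hugs the axis. HAI-1 can give a thousandfold less light than AI-2 here. Yet add 0.1 micromolar to the same concentration of AI-2, and the light can double, so include that mixture and AI-2 alone. Other laboratories have had mixed results, so check for yourselves. Read again at fifteen hours, and test any surge in a triple mutant, with and without CAI-1.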